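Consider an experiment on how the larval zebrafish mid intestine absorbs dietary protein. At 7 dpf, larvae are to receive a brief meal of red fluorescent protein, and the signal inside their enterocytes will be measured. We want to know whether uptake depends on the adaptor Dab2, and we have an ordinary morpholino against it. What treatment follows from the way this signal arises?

The signal reflects protein present at feeding, so knockdown must hold at 7 dpf, when egg-injected oligo is fading. Plain morpholino in the water enters mid-intestinal epithelium, probably by pinocytosis, and partially knocks down gut genes. Existing protein must then decay, so exposure has to precede the meal.

Hence, immerse 6 dpf larvae in 20 µM oligo for 24 hours, longer for stable proteins, and continue through feeding. Efficacy against Dab2 isn't established, so unchanged uptake cannot exclude a role. Measure the mid intestine against siblings soaked in matched control oligo.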